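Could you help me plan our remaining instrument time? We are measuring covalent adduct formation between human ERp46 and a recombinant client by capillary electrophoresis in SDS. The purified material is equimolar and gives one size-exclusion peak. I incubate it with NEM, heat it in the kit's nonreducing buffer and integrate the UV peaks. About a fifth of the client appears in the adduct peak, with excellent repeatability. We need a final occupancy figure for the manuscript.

First make ERp46 variants with the second, resolving cysteine of each active site changed to alanine, one site per construct, and run their purified complexes beside wild type. A buried resolving cysteine can apparently evade NEM and cleave the adduct as it unfolds. That would happen in the sample tube, so a capillary is as vulnerable as a gel. The reading can be severalfold low yet repeat perfectly, even with extra NEM or time.

Give every sample 20 mM NEM for 10 minutes at room temperature, then denature matched portions with and without reductant. Using client peak areas corrected for migration time and normalized to an internal standard, calculate linkage as 1 − (nonreduced monomer ÷ reduced monomer). Accept only mutant adducts that migrate like the original, since the wrong site can trap a non-native species.

A large rise implicates that cysteine. The evidence for this effect comes from very few complexes, so let this comparison decide for ERp46. Publish the wild-type figure as a minimum, alongside the equimolar composition and mutant figure. The mutant may accumulate a normally brief intermediate, so it cannot supply exact occupancy.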